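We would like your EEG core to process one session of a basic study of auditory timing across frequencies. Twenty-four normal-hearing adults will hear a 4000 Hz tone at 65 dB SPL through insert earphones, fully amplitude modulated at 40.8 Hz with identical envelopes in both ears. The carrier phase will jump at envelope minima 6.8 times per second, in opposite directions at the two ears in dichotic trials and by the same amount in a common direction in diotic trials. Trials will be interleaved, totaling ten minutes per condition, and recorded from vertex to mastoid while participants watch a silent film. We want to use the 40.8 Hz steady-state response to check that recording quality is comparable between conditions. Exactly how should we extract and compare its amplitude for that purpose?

Your check works provided the dichotic manipulation does not itself change the 40.8 Hz response. With a low-frequency carrier it could, because interaural phase affects binaural responses, and a response following the jumps would have a harmonic at 6 × 6.8 = 40.8 Hz. However, human sensitivity to interaural carrier phase disappears around 1500 Hz. At 4000 Hz, binaural timing depends on the envelopes, and yours are identical.

The jumps could also produce transients in each ear, but they occur where the fully modulated envelope is zero and are equally large in both conditions. Drowsiness and electrode drift affect the recording, but interleaving spreads them across conditions. The standard analysis therefore suits this session.

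Cut the vertex-to-mastoid recording into five-second epochs locked to the envelope, assuming your trials allow that length. Each contains 5 × 40.8 = 204 modulation cycles and 5 × 6.8 = 34 jumps, and you will have up to 600/5 = 120 epochs per condition. Apply identical filtering and artifact rejection, record the rejection rates, and equalize the retained counts within each participant.

Average the epochs in the time domain and take an untapered Fourier transform, giving bins of 1/5 = 0.2 Hz. Read the amplitude at 40.8 Hz, and estimate noise as the root mean square amplitude of the ten bins on each side.

For each participant, express the dichotic-to-diotic amplitude ratio in decibels, and do the same for noise. Across the 24 participants, call the conditions comparable if the 90% confidence intervals for both mean ratios fall within a margin chosen beforehand, such as ±1.5 dB.

I expect equivalent amplitudes and noise floors, and I am confident you can use this as your quality check.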